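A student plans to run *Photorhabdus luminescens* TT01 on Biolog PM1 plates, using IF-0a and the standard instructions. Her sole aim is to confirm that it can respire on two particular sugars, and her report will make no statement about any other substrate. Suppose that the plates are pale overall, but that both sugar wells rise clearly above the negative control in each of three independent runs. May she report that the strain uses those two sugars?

Color in a Biolog well records respiration, which requires both a usable substrate and conditions in which the cells can work. A pale well can therefore mean two things, whereas color repeatably above the negative control shows a response to the substrate.

**1. When would this organism and this fluid lead to a wrong conclusion?**

They would do so if pale wells were read as substrates that the strain cannot use. *Photorhabdus* grows and respires poorly in IF-0a and does not use inorganic nitrogen in these assays. The fluid might inhibit the cells, or it might lack something they need. Anyone who wanted to interpret the negatives should compare IF-0a with ammonium-free modified M9, matching supplements and cell density, and should try the complete M9 recipe first, starting with 0.05% w/v Casamino Acids for carbon plates.

**2. Does that difficulty affect her claim?**

It does not, because her claim rests entirely on wells that are repeatably positive. If the fluid is inhibitory, the cells respired on those sugars despite the inhibition. If it is deficient, they respired despite the shortage. The negative control holds the same cells, fluid and dye, so it already accounts for color that arises without an added substrate. Changing the medium might reveal further substrates, but she is not asking about those.

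**3. How should she score and report the plates?**

She should follow the usual procedure. First, she compares each sugar well with the negative control on the same plate at the same reading time. Second, she confirms that the difference appears in every independent run, as it does in this supposed case. Third, she records both sugars as positive and states the strain, fluid, temperature and incubation time. She needs no new medium or fluid comparison, and should go ahead and report that TT01 respires on both sugars.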